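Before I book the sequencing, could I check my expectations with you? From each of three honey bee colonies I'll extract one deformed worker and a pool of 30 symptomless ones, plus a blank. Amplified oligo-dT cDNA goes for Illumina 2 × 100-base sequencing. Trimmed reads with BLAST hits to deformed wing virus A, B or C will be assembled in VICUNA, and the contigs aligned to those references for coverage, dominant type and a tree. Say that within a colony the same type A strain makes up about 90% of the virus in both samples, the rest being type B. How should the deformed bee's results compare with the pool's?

The main difference between the samples should be the amount of virus. As rough figures, a deformed worker carries 10^10 genomes or more, whereas symptomless workers often carry thousands of times fewer, although one heavily infected bee can dominate a pool. With ten million reads, a library that is 10% viral gives about 10,000-fold mean coverage of the 10 kb genome. At 0.01% viral, it gives only tenfold, leaving type B near onefold. Low load could therefore hide B in a pool while still identifying A.

The genome is polyadenylated, so oligo-dT priming works, but incomplete reverse transcription and amplification favour the 3′ end. This affects both samples and both types, mainly costing 5′ coverage where virus is scarce.

Assembly could also blend the variants. However, A and B differ at roughly 15% of positions, or about 15 bases per read, which makes most reads distinguishable. Even where they merge, A outnumbers B nine to one and sets the consensus. Reversing dominance would require a ninefold bias, which is unlikely. Proportions should still come from read counts, since a minor variant can yield as many contigs as a major one.

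Both samples should therefore be dominated by type A, with nearly identical consensus sequences that sit together on the tree, grouping by colony if the colonies' strains differ. The deformed bee will probably give more viral reads and fuller coverage. Type B should be near a tenth in both where depth allows, but may assemble only in fragments in the pool.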